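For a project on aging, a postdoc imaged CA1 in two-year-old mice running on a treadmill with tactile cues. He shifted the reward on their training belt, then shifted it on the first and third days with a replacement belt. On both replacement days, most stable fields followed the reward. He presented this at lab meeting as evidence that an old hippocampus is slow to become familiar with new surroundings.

Goal referencing can dominate a second environment even in mice that are not old, and can continue after training there equals training in the first. Lingering reward-following therefore need not signal lingering novelty. His replacement belt differed in both familiarity and order, and three days may not have equalized experience.

I would run young and old groups with belt order counterbalanced. Each animal needs a baseline before any replacement, a test at first exposure, and crucially a test once lap totals match. Count laps, because older mice may run fewer per day. Some mice of each age should repeat the tests without changing belts. Use a half-belt shift between 100-lap blocks, and tabulate stationary, reward-following and intermediate fields by animal.

If only young mice regain their baseline, age becomes a credible explanation. If neither group does and controls are stable, suspect history. The young group is indispensable because the persistent bias is thinly documented, and only on tactile belts. Findings vary among labs without a known cause, and virtual environments can retain spatial coding with a mild goal increase.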